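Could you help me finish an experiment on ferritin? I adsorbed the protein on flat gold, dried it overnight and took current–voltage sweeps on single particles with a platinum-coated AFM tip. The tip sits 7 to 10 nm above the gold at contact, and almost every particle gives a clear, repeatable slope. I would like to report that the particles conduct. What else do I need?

First measure insulating and conducting reference particles, such as vaterite and gold, spanning your heights and beyond, with identical substrate, tip type and settings. Leakage can mimic conduction up to roughly 20 nm, even in dry samples with repeatable curves. Labs disagree, and some find far lower limits, so check yours.

Plot the near-zero-bias slope dI/dV against contact height. Credit ferritin only with points above the height where the insulator drops to noise while gold stays high. If none qualify, report current that could not be distinguished from tip–substrate leakage.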